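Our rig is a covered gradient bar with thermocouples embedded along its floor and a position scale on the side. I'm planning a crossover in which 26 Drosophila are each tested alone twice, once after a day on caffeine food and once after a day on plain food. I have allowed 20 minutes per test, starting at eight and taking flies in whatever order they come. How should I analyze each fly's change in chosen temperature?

A quick subtraction would credit caffeine with changes caused by the hour. A fly tested early on one occasion and late on the other will tend to read warmer the second time regardless of food, and your sessions would last about nine hours.

Shrink the sessions first. Individually tested flies come to rest in around three minutes, and one observation then closely matches a much later one. Once the bar is stable, admit a fly, wait three minutes, note its position and interpolate between the neighboring thermocouples. Remove it and confirm the gradient.

With one minute for changeover, 26 × 4 = 104 minutes fits inside two mid-afternoon hours. Keep each fly's slot on both occasions, give half caffeine first and interleave the foods. Then average the caffeine-minus-plain differences and calculate a paired confidence interval.

Three minutes is not established for every rig or treatment. Pilot 3, 10 and 20 minutes on both foods, with roughly a dozen flies per duration, and go longer only for drift that rivals your expected effect.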